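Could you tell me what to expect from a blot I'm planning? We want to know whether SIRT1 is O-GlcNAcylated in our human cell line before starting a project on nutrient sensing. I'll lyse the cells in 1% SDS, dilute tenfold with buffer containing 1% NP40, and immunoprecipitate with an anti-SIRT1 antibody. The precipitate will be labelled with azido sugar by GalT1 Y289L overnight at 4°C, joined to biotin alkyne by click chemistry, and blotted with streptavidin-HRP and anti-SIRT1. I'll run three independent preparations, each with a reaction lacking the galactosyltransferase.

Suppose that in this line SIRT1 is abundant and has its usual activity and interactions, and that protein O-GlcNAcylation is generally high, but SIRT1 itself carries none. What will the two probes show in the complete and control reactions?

The signal can be followed from the lysate, where many proteins carry O-GlcNAc but SIRT1 does not. A misleading band would require another glycoprotein to reach the precipitate and run near SIRT1, at roughly 110–130 kDa. Its partners OGT and DBC1 are of suitable size, so they deserve consideration, particularly as omitting the transferase would not expose the error. However, 1% SDS unfolds proteins and separates ordinary noncovalent complexes. Dilution into NP40 allows the antibody to work, but is unlikely to rebuild appreciable amounts of complex from dilute, denatured partners. They should stay in the supernatant and washes, especially if the lysate is heated before dilution.

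The antibody, however, does travel with SIRT1 into the labelling reaction. GalT1 Y289L transfers azido sugar to terminal GlcNAc, including that on IgG heavy-chain N-glycans. These can then acquire biotin and give a strong, enzyme-dependent band. On a reducing gel it runs near 50–55 kDa, well away from SIRT1, so it would interfere only if reduction were incomplete.

At the click step, a little biotin alkyne may attach nonspecifically to abundant protein. This requires no transferase, so it should be faint and similar in both reactions. Unreacted reagent is washed away or runs off the gel.

Anti-SIRT1 should therefore show a clear band of similar strength at roughly 120 kDa in both the complete and control reactions. Streptavidin-HRP should show no band at that position in either, or only equal faint background. The complete reaction will probably also show the heavy-chain band near 50–55 kDa, absent from the control, which usefully indicates that the labelling worked. The blot should correctly report no detectable O-GlcNAc on SIRT1.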